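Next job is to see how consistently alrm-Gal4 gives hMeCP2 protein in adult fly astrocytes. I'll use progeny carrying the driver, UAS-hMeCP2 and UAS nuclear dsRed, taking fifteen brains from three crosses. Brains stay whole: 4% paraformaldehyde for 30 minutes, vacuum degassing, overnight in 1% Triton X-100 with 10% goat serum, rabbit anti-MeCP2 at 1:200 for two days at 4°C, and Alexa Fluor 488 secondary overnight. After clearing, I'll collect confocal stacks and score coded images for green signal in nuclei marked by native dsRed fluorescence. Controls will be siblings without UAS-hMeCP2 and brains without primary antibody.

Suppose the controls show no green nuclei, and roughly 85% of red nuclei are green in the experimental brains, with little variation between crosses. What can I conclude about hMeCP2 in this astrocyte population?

I can conclude that alrm-Gal4 reproducibly gives detectable nuclear hMeCP2 in most of the adult astrocytes it labels, about 85% under these conditions.

The red nuclei provide a denominator that does not depend on antibody staining. Siblings lacking UAS-hMeCP2 exclude cross-reaction with fly proteins and, since they carry the reporter, dsRed signal leaking into the green channel. The no-primary brains exclude nonspecific secondary binding. Coded scoring and agreement among three crosses make scoring bias or one unusual cross unlikely.

Antibody access is the natural question with whole brains, but a fly brain is only roughly 200 µm thick, and degassing, overnight 1% Triton and two days in primary should give good penetration. Any remaining limitation would lower the count, so it could not create the positive majority.

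I'll report the percentage per brain and the spread between crosses, describing the other 15% as having no detectable hMeCP2, since they may contain some below threshold. The driver is suitable for expressing the protein broadly in this population.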